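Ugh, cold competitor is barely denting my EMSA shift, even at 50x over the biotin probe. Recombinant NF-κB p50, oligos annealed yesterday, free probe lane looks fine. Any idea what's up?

My best bet is that p50 is in excess over the probe, so spare protein soaks up the competitor without releasing much labeled DNA. With 20 fmol of probe, 50x is only 1 pmol, while 100 ng of p50 is already about 1 pmol of dimer. Here are the causes in the order I'd check them.

1. There is too much protein. Titrate p50 down in twofold or threefold steps until only 20 to 50% of the probe shifts, and compete at that level. Dilute it in buffer with 0.1 mg/mL BSA and fresh DTT, since oxidation weakens p50 binding.

2. The probe gets a head start. If it goes in first, the complex may not fully exchange during the incubation. Give the protein 15 minutes with cold competitor, then add probe for another 20 to 30 minutes at room temperature.

3. The competitor is too dilute or poorly annealed. A good free probe lane tells you nothing about the unlabeled duplex. Recheck the sequences, A260 and dilutions, then run it beside each single strand on a stained 15% native gel. If needed, reanneal equimolar strands in TE with 50 mM NaCl, heating to 95°C for five minutes and cooling slowly.

4. The shift is nonspecific. This is more likely if the band is smeary or near the well. Use less protein and titrate poly(dI-dC) from about 0.1 to 1 µg per 20 µL reaction.

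You can separate most of these on one gel. Run your current p50 amount, one fifth and one twenty-fifth, each with no competitor, 50x and 200x added before the probe. Include free probe and a 200x mutant κB competitor at the middle protein dose. Competition only at lower protein means excess p50, while rescue under your original amounts points to order of addition. Equal competition by the mutant suggests nonspecific binding.

If nothing competes anywhere, make fresh cold duplex with exactly the probe's sequence, including the flanks.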